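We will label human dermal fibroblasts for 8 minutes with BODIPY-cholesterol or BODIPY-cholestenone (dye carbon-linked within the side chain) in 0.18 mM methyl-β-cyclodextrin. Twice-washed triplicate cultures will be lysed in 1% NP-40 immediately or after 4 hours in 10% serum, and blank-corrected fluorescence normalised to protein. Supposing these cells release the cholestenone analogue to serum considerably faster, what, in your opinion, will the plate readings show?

The straightforward expectation is that both sets of lysates will lose fluorescence over four hours, with the cholestenone analogue losing considerably more. Probe released to serum is discarded with the medium, so the lysate reports what remains in the cells. The two probes may load unequally, so each four-hour reading should be expressed as a fraction of its own time-zero value.

This reading could fail if the cells broke the probes down, because the plate reader cannot distinguish intact steroid from a fluorescent product. To hide or reverse the difference, however, metabolism would have to destroy the fluorophore or detach it from a large share of the probe within four hours. That is unlikely here. Dermal fibroblasts do not degrade the steroid ring system and have little capacity for side-chain cleavage, the carbon linkage offers nothing for esterases to hydrolyse, and BODIPY is stable under these conditions. Some of the cholesterol analogue may be esterified, but it would remain fluorescent, be solubilised by the detergent and be correctly counted as retained.

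The straightforward expectation therefore holds. Fluorescence per unit protein will fall proportionally further in the BODIPY-cholestenone cultures, leaving a clearly smaller percentage of the starting signal at four hours than in the BODIPY-cholesterol cultures. The exact percentages will depend on the two release rates.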